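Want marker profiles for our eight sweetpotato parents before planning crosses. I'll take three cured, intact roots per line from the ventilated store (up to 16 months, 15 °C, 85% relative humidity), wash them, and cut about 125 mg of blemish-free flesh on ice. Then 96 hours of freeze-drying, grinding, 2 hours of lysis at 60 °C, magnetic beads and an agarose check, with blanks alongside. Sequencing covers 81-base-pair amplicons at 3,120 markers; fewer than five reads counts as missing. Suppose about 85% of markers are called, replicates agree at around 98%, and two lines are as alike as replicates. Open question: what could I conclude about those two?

The DNA starts in roots stored for up to 16 months, so degradation or accumulated inhibitors could reduce the calls. However, sound cured roots at 15 °C are living tissue that maintains its DNA. Cutting on ice and freeze-drying limit damage, the beads leave most starch and phenolics behind, and 81-base-pair amplicons tolerate heavy fragmentation. An 85% call rate with 98% replicate agreement shows that any losses were too small to matter.

Amplification and calling could next lose the differences between lines. In a hexaploid, scoring all mixed dosages simply as heterozygous makes relatives look more alike, as does dropping weak markers. Yet roughly 2,650 markers remain, and 2% disagreement is only about 50 calls. Even full siblings in this highly heterozygous crop should differ at hundreds. A single swapped root or contaminated well would not make all three roots of each line match, particularly with clean blanks and the other six lines distinct.

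What is left behind is nearly all the genome, since the amplicons cover only about 250 kilobases. A somatic mutation affecting skin colour, flesh colour or another trait would almost certainly go unseen, as would one confined to a cell layer absent from the flesh. That limits a claim of complete identity, but does not weaken the evidence of common clonal origin.

The two sampled lines can therefore be regarded as the same clone, or as somatic variants of one clone. The markers cannot say whether this reflects two names for one cultivar, a sport, or an earlier labelling mix-up, so records, plant traits and a leaf sample from each source stock should be compared before either is discarded. For planning, they count as one parent, leaving seven distinct genotypes. Crossing them would amount to selfing and would probably set little seed, given sweetpotato's self-incompatibility.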